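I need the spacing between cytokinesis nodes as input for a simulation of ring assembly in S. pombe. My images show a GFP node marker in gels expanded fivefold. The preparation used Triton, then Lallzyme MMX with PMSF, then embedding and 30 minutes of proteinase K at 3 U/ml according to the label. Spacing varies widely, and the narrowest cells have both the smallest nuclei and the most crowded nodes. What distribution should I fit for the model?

Hold off on fitting. When cells, nuclei and spacings are all small together, you may be measuring variable expansion, which your model would treat as biology.

Think of the two digestions as one total dose of proteolysis. With proteinase K this low, the protease contaminating Lallzyme seems to be needed, so **take out the PMSF**. That mechanism is inferred from one laboratory's experience, and you can check the effect by splitting your next sample.

Fix fresh cells for 10 minutes with 3.2% paraformaldehyde plus 0.1% glutaraldehyde. Rinse in PBS and twice in pH 5.8 citrate/phosphate with 1.2 M sorbitol. Suspend about 6 OD units in 1 ml of the latter, add Lallzyme to 100 mg/ml, and leave for two hours at 30°C. Test your lot, as some recipes call for 10 mg/ml. **Keep detergent out up to this point**, which spares fluorescence without disabling the protease.

After two washes in PBS with 1.2 M sorbitol, anchor overnight in the same buffer with 0.1 mg/ml Acryloyl-X. Wash again and polymerize with **0.05% fresh glutathione** as a radical scavenger. Extra glutathione weakens the gel, and 0.4% stops it setting.

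Measure your proteinase K by tyrosine release from casein, using Folin reagent, tyrosine standards and absorbance at 660 nm. You need 3 U/ml of real activity, so a half-active stock requires a nominal 6 U/ml. Apply it for 30 minutes at 37°C in 50 mM Tris (pH 7.5), 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl, then swell the gel in water.

Cell widths and nuclear diameters should both grow about fivefold. Watch for hourglass cells (remaining wall), unexpanded cells at the bottom (too little proteolysis) and blurred cytosolic edges (uneven swelling). Settle on the least proteinase K that works, and retitrate whenever wall digestion changes.

Then divide the new spacings by the cells' expansion factor and choose a distribution from those values.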